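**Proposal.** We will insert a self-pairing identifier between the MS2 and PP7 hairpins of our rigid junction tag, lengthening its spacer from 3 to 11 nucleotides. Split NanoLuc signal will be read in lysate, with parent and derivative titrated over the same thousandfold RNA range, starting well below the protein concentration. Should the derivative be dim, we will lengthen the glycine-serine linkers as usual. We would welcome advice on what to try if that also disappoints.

**Review.** Excess RNA can strand the reporter halves on separate molecules, but your titration already covers that. I am more concerned that the insert becomes part of a stiff frame holding two partners together. Adding duplex to such a frame changes the direction in which they point, and a floppy tether cannot be relied on to bring them back.

Your eight extra nucleotides should make four base pairs, turning one hairpin by roughly 130 degrees. In this junction, that addition behaves like a half turn and abolishes signal, probably because the luciferase halves face apart. Longer linkers offer only about a 1.5-fold gain. Their failure could persuade you that the tag has no room for an identifier, when a larger one might work.

I would therefore try a longer spacer next, and ideally before recloning any protein. About 18 added nucleotides, or nine pairs, behave like a full turn, where the extra distance costs only part of the signal. Build a series from 0 to 22 added nucleotides in steps of two, fold each whole tag to count its pairs, and compare fold change over the no-RNA control at matched amounts. Then size the identifier to the rebound, which should lie near a total spacer length of 21.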